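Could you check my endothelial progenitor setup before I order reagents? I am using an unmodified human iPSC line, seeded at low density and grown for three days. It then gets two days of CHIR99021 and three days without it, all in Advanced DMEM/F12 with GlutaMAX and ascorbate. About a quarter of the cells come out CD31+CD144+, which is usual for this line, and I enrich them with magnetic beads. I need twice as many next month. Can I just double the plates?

Yes, double the plates and keep your medium and seeding density.

Advanced DMEM/F12 becomes a problem when doxycycline-induced ETV2 alone is used to convert pluripotent cells. There, insulin lowers purity, and a nearly confluent start in plain DMEM/F12 works much better. Your line has no transgene, and CHIR99021 takes it through mesoderm first. Your medium is an established choice for that route, and a mixed population followed by enrichment is normal.

1. Grow enough starting cells to seed twice as many wells at your present density.
2. Keep the CHIR99021 concentration, timing and volume per well unchanged, and use a lot you have already tested if possible.
3. On day five, count viable cells and stain a sample for CD31 and CD144 before enrichment.
4. Scale the beads and column capacity to the total cell number, following the manufacturer's instructions.
5. Measure purity and recovery again afterward.

Base the final plate count on your own past recovery after enrichment, and include a few spare wells for ordinary variation between runs.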